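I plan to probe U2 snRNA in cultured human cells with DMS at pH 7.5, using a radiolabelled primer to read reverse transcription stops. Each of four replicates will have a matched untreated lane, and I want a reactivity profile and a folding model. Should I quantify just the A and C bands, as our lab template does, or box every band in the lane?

Best answer: The usual objection to boxing everything is that you will count natural polymerase pauses, but your untreated lanes will identify those.

What matters more is that the template selects data by residue identity in a molecule that cells edit after making it. When an edit changes reactivity but leaves the sequencing result alone, real signal can appear at a supposedly unreactive position.

U2 carries many pseudouridines, all listed as U, and this base seems to react with DMS more readily than uridine does. The template would hide any resulting bands, while a purely structural reading could turn them into an imaginary unusual fold.

So box every band, and treat reproducible U stops as candidate pseudouridines. Not every lab sees this relationship, which is why you should verify it. Plot U and G separately, and fold using A and C alone. Compare the reactive uridines with known modification sites, then run CMCT mapping on RNA that never met DMS, including the four-hour carbonate reversal at pH 10.4 and a control without CMCT. Agreement points to an accessible pseudouridine, whereas a band seen only with DMS may be ordinary uridine in an unusual environment.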